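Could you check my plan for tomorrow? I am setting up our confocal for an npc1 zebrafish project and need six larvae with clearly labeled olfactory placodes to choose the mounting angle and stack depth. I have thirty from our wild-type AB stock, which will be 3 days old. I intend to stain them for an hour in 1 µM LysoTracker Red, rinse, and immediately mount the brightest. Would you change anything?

Your plan is fine. Picking immediately causes trouble when brightness is meant to identify npc1 mutants in a mixed clutch. Freshly stained mutants barely outshine their siblings, so that job requires about two hours in dye-free water before choosing placodes that remain bright. Your larvae are all wild type, so you have no genotypes to separate, and waiting would only drain the signal you need. Stain in the dark, rinse three times, anesthetize, and mount six healthy, well-labeled larvae straight away.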